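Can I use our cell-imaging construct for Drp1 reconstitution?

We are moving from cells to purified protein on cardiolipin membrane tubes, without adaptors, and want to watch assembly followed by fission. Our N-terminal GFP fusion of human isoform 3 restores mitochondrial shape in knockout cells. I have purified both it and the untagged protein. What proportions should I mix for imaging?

Hold off on mixing until you know what the fusion does unaided. Adaptors may help it in cells, and untagged Drp1 can cover for it on tubes, so neither rescue nor cutting by a mixture shows that it reports working scaffolds.

Run a malachite green GTPase assay on the fusion alone, with and without 25% cardiolipin liposomes, and compare its rates with wild type. Drop it if the rate with lipid over the rate without is about one. Also incubate it alone on tubes for ten minutes and check that it stays after washing.

GFP compromises Drp1 at both ends, and an N-terminal fusion may lose binding and stimulation completely. Labs get inconsistent results and favor different ends, so you need to check yours. One working alternative is a C-terminal monomeric EGFP fusion at 1:1 with untagged protein, 0.5 µM each, provided it is soluble and passes the same tests.

Dyes need equal scrutiny. Standard cysteine labeling with Alexa 488 maleimide essentially destroys lipid stimulation, while BODIPY-FL iodoacetamide can spare it but may make the protein aggregate.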